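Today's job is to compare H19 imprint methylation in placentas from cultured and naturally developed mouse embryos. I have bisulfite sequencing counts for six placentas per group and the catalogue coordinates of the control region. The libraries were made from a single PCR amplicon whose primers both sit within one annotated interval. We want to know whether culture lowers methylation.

Averaging only the CpGs inside a catalogued interval is standard, but it misses signal when imprinted sites have been sequenced in an annotation gap or beyond an edge. Here both primers lie inside one interval, so the overlap keeps every CpG we measured. Moving the boundaries would add nothing.

I will score as usual, taking sites with at least 20 reads in every placenta and averaging 100 × methylated/total reads within each sample. Then I will compare the groups and report the result for the amplified stretch.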